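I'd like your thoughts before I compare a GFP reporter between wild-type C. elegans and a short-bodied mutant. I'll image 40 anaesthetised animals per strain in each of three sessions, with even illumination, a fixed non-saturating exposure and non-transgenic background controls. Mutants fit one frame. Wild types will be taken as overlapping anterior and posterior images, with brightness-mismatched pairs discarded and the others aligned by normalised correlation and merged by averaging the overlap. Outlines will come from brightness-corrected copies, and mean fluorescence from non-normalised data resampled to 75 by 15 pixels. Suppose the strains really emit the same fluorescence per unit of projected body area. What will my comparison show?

Let's start with what a pixel records: GFP from the column of worm beneath it, plus autofluorescence and camera background. After subtracting background using the non-transgenic controls, averaging within the outline gives us fluorescence per projected area. A shorter worm has fewer pixels, but that doesn't make them dimmer.

Only the wild types are stitched, so we should ask whether that could create a difference. With even illumination and fixed exposure, the overlap contains two measurements of the same brightness, and averaging them preserves it. Normalised correlation only chooses the alignment. A small registration error blurs the seam, and bleaching could dim the second image, but a rough 2% loss over half the animal would move its mean by only 1%. A substantial bias would need gross movement or fading, which anaesthesia and rejection of mismatched pairs guard against.

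We might also worry that processing erases or introduces brightness differences. The corrected copies supply only the outlines, while the measured values remain non-normalised. Resampling to 75 by 15 pixels interpolates or averages those values, so it approximately preserves the mean for either body length. Only minor edge and weighting effects should remain, and a real difference in brightness would survive.

We should therefore see essentially equal mean fluorescence in the two strains, with a mutant-to-wild-type ratio near one and ordinary scatter among animals and sessions. Total fluorescence per animal would be lower in mutants to the extent that their projected area is smaller, but your mean measurement will correctly show no meaningful difference.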